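Equal bands on a blot suggest equal activity, yet cells engineered to make the transporter SLC7A11 tend to import less cystine than cells naturally containing as much. The added protein probably competes for a partner needed to reach the surface.

Similarly, a dense fungus barely colours in response to a distant bacterium, while a sparse one colours clearly, possibly because crowding leaves each cell less inducer. In both cases, a reading seems to depend on who else draws on the supply.

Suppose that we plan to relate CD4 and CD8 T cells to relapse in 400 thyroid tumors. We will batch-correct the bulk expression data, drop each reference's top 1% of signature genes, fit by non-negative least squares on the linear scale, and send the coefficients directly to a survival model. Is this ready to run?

Two similar references will be drawing on one T cell signal, as transporters draw on a partner or fungal cells on inducer. Here arithmetic sets the shares. Squaring errors lets a gene that is extreme in tumors raise one estimate at the other's expense, so relapse could be linked to the wrong subset. Reference trimming misses such genes. Add these steps before interpreting or merging the subsets.

1. Correlate CD4 and CD8 estimates across tumors.
2. If r ≤ -0.3, find each tumor's most expressed remaining signature gene.
3. Remove the union of these genes from all tumors and references.
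4. Refit, repeating the removal until r exceeds -0.3.
5. Confirm that distinguishing markers remain, and model relapse with the refitted values.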